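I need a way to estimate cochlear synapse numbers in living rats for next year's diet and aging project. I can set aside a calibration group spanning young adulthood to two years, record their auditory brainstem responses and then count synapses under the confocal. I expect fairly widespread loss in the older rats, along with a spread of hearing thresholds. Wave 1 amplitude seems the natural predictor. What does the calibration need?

How closely wave 1 predicts synapse number can depend on how loud the stimulus is. In pooled young, aged and noise-exposed-then-aged CBA/CaJ mice, at 16 and 32 kHz, 60 dB SPL beats the habitual 80 dB by about half a synapse per inner hair cell. I can't assume that for rats, but if I record only at 80, I will never learn whether I am giving accuracy away. So the essential thing is to collect several levels before I take the tissue.

First, I'll note each rat's age and find its response threshold at each test frequency. I'll measure otoacoustic emissions too, so that I can account for outer hair cell function.

Next, I'll record at 60, 70 and 80 dB SPL, with 5 ms tone pips and 512 artifact-free trials apiece. I'll score wave 1 the same way throughout, then count synapses at the corresponding cochlear places without looking at the physiology.

For each level, I'll fit count against amplitude, leaving out one whole rat at a time and predicting its counts. Squaring the misses, averaging them and taking the square root gives me one error per level. Then I'll do it all again with age and response threshold in every model.

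If 60 dB comes first in both rounds, I can say it tells me something about synapses beyond age and threshold. If it leads only in the first, I have a useful predictor whose specificity is unsettled, since taking out age also takes out real synapse differences. If it leads in neither, I'll stay at 80.

The diet groups will eventually be compared at a single age, so I also want to see the errors among the old rats alone.

I'll book sessions long enough for all three levels and fix the project's setting once the counts are in.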